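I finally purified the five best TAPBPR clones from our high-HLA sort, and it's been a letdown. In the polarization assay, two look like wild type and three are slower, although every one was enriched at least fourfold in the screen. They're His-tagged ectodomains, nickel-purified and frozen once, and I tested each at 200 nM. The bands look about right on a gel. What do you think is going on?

My best bet is that the screen worked but selected for something other than fast exchange, especially if you sorted tapasin knockouts and kept TAPBPR's native transmembrane domain and tail. That form stays largely in the ER and Golgi, where even the TN6 mutant, which cannot bind folded MHC-I, rescues surface HLA-A\*02:01, probably by chaperoning nascent molecules. High surface HLA can also reflect better TAPBPR expression or, if wild type holds HLA inside your cells, simply weaker binding. Tighter binders can also be slower because they release HLA reluctantly. None of that need improve a soluble ectodomain's exchange rate.

Next most likely is unequal active protein. A nickel eluate can look fine on a gel while containing plenty of aggregate, and mutants may tolerate freezing worse than wild type. Run wild type and one slow clone over gel filtration, then assay the monomer peaks unfrozen at matched concentrations. If activity recovers, treat all five that way.

The third possibility is that the assay hides a difference. At 200 nM you may be near saturation, or you may be using a different allele from the screen. Match the allele and titrate from about 20 nM to 2 µM, fitting rates and subtracting the rate without TAPBPR. A tight binder may win at low concentrations and stall at high ones, whereas a weak binder or partly inactive prep should catch up as you add more.

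I'd do the gel filtration and titration first, since together they take about two days. Meanwhile, retransfect the five clones individually beside wild type, TN6 and empty vector in your screening format, and stain for both HLA and TAPBPR. If TN6 also raises HLA, you can't read the sort as editing. If the clones' high HLA doesn't reproduce, the enrichment was probably noise, so check input read counts and replicate agreement. If the advantage vanishes at matched TAPBPR levels, you selected for expression. If it persists while clean monomer is no faster, you probably have chaperoning or trafficking variants, though any that resemble empty vector may simply have lost function.

If faster exchange is the goal, move the library onto the HLA-G transmembrane domain so TAPBPR reaches the cell surface. Re-sort using a 5 to 15 minute fluorescent peptide pulse normalized to TAPBPR and HLA levels, or keep your high-HLA sort if wild type now rescues your allele and TN6 doesn't. Confirm those hits on cells before purifying any.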